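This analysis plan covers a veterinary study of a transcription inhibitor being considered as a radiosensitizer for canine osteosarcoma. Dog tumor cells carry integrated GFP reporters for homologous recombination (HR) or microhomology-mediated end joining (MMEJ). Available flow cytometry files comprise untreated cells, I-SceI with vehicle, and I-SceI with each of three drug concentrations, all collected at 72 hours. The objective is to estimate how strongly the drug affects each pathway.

Every sample that received drug also received I-SceI. The files therefore cannot separate repair of the induced break from fluorescence caused by the drug alone, which would make inhibition appear weak or absent even after transfection normalization. Such background is documented for only one drug and reporter line, so its presence in these cells will be determined directly.

**Deciding which data to use.** Both lines will be rerun with vehicle and all three concentrations, with and without I-SceI, for 72 hours. Nuclease-free samples will be analyzed first. Where background is unaffected, the drug-to-vehicle ratio will be the estimate. Where its increase is appreciable relative to the I-SceI-induced signal, the ratio will be reported as confounded. Background-subtracted values will be labeled approximate because additivity is uncertain.

**Replacement measurement.** Confounded conditions will be reassessed with non-replicating plasmids linearized in vitro. HR, MMEJ, non-homologous end joining (NHEJ), and transfection will each have their own color. The MMEJ construct will carry 6-base microhomologies recessed by 10 bases. Cells will be dosed about two hours before transfection and analyzed by flow 24 hours after it. Cell cycle profiles must be unchanged over that interval.

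**Calculation.** Every treatment will include parallel intact reporters to account for altered expression. F will equal reporter-positive count times mean intensity, divided by the corresponding product for the transfection marker. The endpoint, compared between drug and vehicle, will be percent repair: 100 × F(cut)/F(intact).

**Validation.** Polymerase theta depletion should reduce MMEJ. Blocking DNA-PKcs should leave almost no NHEJ and increase HR and MMEJ. These controls establish pathway specificity in dog cells but cannot detect background from the test drug.

**Interpretation.** No pathway will be described as spared until background has been addressed. Plasmid findings will count as supportive of chromosomal effects, given their shorter exposure and lack of native chromatin and replication.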